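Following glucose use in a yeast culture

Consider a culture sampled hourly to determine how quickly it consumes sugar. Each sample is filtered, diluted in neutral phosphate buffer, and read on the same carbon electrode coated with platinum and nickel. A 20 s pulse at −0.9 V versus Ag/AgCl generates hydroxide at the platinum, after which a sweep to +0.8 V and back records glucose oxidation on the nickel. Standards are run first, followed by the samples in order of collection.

In this sequence, a fading electrode looks like extra glucose consumption. To limit the error, end every sweep with a hold at −0.2 V for 60 s in the same unstirred solution. Only then change the sample and apply the next pulse.

The choice of potential follows from the chemistry of nickel. Glucose is oxidized to gluconolactone, which hydrolyzes to gluconate. This anion is thought to cling to oxidized nickel and leave under mildly reducing conditions. Oxidative cleaning, familiar from poisoned platinum, therefore addresses the wrong metal, and even 0 to +0.2 V hastens the decline. Nor is the −0.9 V pulse a substitute, possibly because it converts adsorbed product into other residues.

The recommended potential and duration have not been thoroughly optimized. Verify them by repeatedly measuring the most concentrated standard on separate electrodes, one without a hold and others with holds near −0.2 V. Adopt the condition that gives the steadiest raw peak currents, then check blanks and spiked culture filtrate, since other components of the medium may also respond.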